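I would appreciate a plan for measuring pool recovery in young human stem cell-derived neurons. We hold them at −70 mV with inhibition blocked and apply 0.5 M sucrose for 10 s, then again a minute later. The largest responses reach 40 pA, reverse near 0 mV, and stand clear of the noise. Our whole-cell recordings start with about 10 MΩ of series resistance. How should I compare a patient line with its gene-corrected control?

A hasty analysis could wrongly blame a smaller second response on the electrode. That worry belongs to recordings with large currents, where a sucrose-induced rise in access resistance takes away enough driving force to understate recovery.

Your currents reach only 40 pA. Across 10 MΩ, they produce a voltage error of 0.4 mV. Even if sucrose doubled the resistance, the error would be about 0.8 mV out of 70 mV, and the peak ratio would move by less than 1%. The standard charge ratio is therefore appropriate, with no trace correction or antagonist experiment.

1. Apply your usual criteria for seal quality and holding current to both lines, preferably without knowing which line each cell belongs to.

2. Set a baseline just before each application. Take particular care here, because a drift of a few picoamperes over several seconds is a substantial part of such a small response.

3. Confirm that the first response decays to a plateau while sucrose is still present. This supports depletion of the pool, which the refilling interpretation requires.

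4. Subtract the steady-state current from each response and integrate the remaining transient. Use the same window and plateau rule throughout.

5. Divide the second charge by the first for each cell. Keep the first charge as a separate outcome, so that readers can distinguish pool size from recovery.

6. Compare the lines at the same age and temperature, with the same perfusion arrangement. Show individual cells and account for differentiation batch when calculating the difference and its confidence interval.

Report the result as recovery at one minute. Provided that depletion is complete and the receptors have recovered from desensitization, you can read it as the usual estimate of the fraction refilled.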